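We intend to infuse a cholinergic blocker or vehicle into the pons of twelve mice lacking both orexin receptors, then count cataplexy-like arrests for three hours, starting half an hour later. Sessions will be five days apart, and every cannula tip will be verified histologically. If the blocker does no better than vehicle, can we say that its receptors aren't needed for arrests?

Most people would ask whether you missed the target, but histology covers that. My concern is that your comparison condition is an experience in its own right, and when a sham acts like the treatment, the difference understates what the treatment can do. In dissociation research, a supposedly neutral nature video can itself leave viewers feeling detached, making a deliberate induction look feeble.

Your implant and infusion could likewise pre-empt the blocker, leading you to dismiss receptors that matter.

Although the evidence is slim, expect pontine cannulation plus vehicle to leave only about 5% of arrests, probably because of stress. Intraperitoneal saline has no such effect. With under one arrest per session, twelve mice could show a large increase but hardly any decrease. Measure pilot rates before surgery, after recovery and after vehicle, and make no claim about necessity while vehicle counts remain near zero.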